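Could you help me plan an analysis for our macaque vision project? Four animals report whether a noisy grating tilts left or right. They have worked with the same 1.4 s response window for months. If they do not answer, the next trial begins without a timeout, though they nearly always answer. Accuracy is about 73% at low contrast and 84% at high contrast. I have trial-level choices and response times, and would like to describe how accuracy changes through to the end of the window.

Months with the same window means that your animals could know when time is running out. Even without a timeout, they may steadily relax their evidence requirement. My provisional prediction is an early accuracy peak, then a gradual fall to about 50% at 1.4 s, with high contrast falling further. Cutting off a fixed-bound model at 1.4 s would instead give a plateau, possibly some 20 points too high.

That expectation comes from practised humans judging motion, and not every lab finds it, so test it in your monkeys as follows.

1. Tabulate unanswered trials for each animal and contrast. Wherever misses are frequent, do not assume a chance endpoint.

2. Fit each animal's single-trial accuracy against response time (RT), separately by contrast: logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0). Keep b1 ≥ 0 to accommodate premature guesses. Try a grid of breakpoints a and retain the one with the smallest squared error.

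3. Take the inverse logit of b0 + b2·(1.4 − a). Report the group confidence interval, which may be wide with four animals. Avoid substituting the slowest bin, whose earlier responses inflate accuracy.

4. See whether a steep drop, an endpoint near chance and scarce omissions occur together. Variable drift also produces a drop, but enough of it to approach chance would leave too many trials unfinished.

5. Fit a fixed-bound model and one adding an identical rising urgency signal to both accumulators. Give both drift variability, and estimate the signal's offset and shape without imposing a final surge.

6. Compare their predicted omissions and late accuracy with your observations, alongside BIC. The few late trials barely move the likelihood.

Finally, the endpoint is partly extrapolated and assumes gradual change. Inspect the RT tail for smoothness, and repeat the regression on simulated fixed-bound trials. If it wrongly reaches chance there, your own endpoint cannot establish urgency.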